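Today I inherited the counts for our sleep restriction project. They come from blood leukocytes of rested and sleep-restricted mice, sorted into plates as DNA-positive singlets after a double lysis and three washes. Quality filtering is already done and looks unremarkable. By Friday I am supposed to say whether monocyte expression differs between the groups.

My instinct is to test straight away, but what did that sort guarantee? It guaranteed a nucleus. A reticulocyte could have tagged along and spent the well's reads on globin without failing QC. I should allow for that in something like 40% of wells, so trimming a few outliers won't work.

I'll average log(counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and note each well's globin fraction. If histograms show separate peaks with the genes climbing together, I'll cut tiers at the troughs. Otherwise the score stays continuous. A flat background that includes the no-cell wells would make me suspect ambient RNA.

Convincing monocytes with enough remaining depth stay in, and tier goes into the model beside sleep group. That matters most, because uneven lysis could otherwise pass for biology.

Then I'll count tiers by mouse, plate and group, see whether clusters follow them, and retest my hits in globin-free wells. Neither the expected rate nor the value of adjusting is well established, so I need those checks before Friday.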